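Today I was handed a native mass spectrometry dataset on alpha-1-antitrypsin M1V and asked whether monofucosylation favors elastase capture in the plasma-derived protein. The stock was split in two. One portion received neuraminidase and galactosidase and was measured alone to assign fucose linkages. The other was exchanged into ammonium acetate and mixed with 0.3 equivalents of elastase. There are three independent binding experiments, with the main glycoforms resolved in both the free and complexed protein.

The glycosidases went only into the portion used for linkage assignment. The protein that met elastase still had its complete glycans.

I would worry if the binding portion had been digested. Core fucose appears to help M1V through the sialylated tips of the glycan, so removing them erases the advantage while leaving the fucose in place. Ratios from such a sample would not describe plasma protein. Here, the material assayed is the material I was asked about, so I can read the ratios directly and need no extra digestion comparison.

I will pair peaks that differ only by one fucose (146 Da), keeping sialylation and branching matched. For each, I will calculate R = complex intensity/free inhibitor intensity, followed by F = R(monofucosylated)/R(non-fucosylated). I will report the mean F and its uncertainty across the three experiments. A value clearly above one means that monofucosylation favors complex formation under these conditions, although it is not a ratio of equilibrium constants.

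The digested portion can do its intended job, since antennary fucose protects one galactose and leaves that isomer 162 Da heavier.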